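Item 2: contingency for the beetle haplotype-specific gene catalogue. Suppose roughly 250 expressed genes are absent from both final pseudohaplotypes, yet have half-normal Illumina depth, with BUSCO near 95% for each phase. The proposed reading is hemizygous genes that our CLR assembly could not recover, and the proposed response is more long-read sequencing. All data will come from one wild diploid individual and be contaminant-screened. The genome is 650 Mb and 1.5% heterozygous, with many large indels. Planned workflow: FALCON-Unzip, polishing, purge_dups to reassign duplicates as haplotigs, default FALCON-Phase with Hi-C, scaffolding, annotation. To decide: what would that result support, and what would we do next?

Half-normal Illumina depth fits sequence present on one homologue, and large indels make 250 such genes plausible. Using one individual removes differences between animals as an explanation, while expression and contaminant screening make foreign DNA less likely. Sex linkage could account for some, but would not itself explain their absence from both phases.

Does absence from the final files mean the long reads failed to recover them? That depends on what survives the workflow. FALCON-Unzip produces primary contigs and haplotigs, and at 1.5% heterozygosity some alternative haplotypes will assemble as separate primaries. purge_dups then moves these out of the primary set, potentially taking along unique genes embedded in otherwise duplicated sequence.

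Reassignment sounds harmless, but FALCON-Phase builds its two outputs from haplotigs that it can pair with and place on a primary contig. Large indels can disrupt that placement. An unplaced haplotig can be left out, with the primary sequence filling that region in both phases. A correctly assembled gene on the other homologue would then vanish from both while keeping exactly the half depth described.

Would BUSCO expose this? Probably not, because conserved genes usually occur on both homologues, so one surviving copy keeps both scores high. True assembly gaps remain possible, but the proposed evidence cannot distinguish them from downstream loss. More reads passed through the same steps could lose the same genes again.

The result would support candidate hemizygous genes, with the cause of their omission unresolved. Before ordering sequence, we should keep the intermediate files and trace the 250 transcripts through the Unzip primaries and haplotigs, the purged sequences, the phasing outputs and the existing CLR reads.

If the genes are in the contigs, we recover those sequences for the catalogue, correcting placement where possible and otherwise marking them unphased. If they appear only in well-covered raw reads, we reassemble those loci. Further long-read sequencing is justified only for genes that the existing reads cover too poorly to assemble.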